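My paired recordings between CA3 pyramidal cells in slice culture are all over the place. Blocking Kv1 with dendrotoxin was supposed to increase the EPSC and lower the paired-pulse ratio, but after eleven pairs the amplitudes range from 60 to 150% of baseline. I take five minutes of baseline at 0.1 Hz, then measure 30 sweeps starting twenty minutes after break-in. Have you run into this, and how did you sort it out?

The likeliest explanation is sampling noise plus presynaptic rundown. With a CV of 0.5, comparing two 30-sweep averages already gives about 13% standard error, so noise explains much of that spread.

1. Run vehicle pairs with identical timing. Similar scatter implicates the recording, and a downward drift suggests washout.
2. If responses run down, use presynaptic perforated patch, or smaller pipettes with ATP, GTP and phosphocreatine.
3. Collect 60 sweeps per condition, reject series resistance changes above 20%, and calculate paired-pulse ratio from mean amplitudes, including failures.
4. Hold the presynaptic cell near -70 mV, because depolarization inactivates Kv1 and occludes the effect.
5. Apply fresh toxin at 100 nM with 0.1% BSA, confirming that first-spike latency shortens.

If polysynaptic events contaminate the peak, measure initial EPSC slope.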